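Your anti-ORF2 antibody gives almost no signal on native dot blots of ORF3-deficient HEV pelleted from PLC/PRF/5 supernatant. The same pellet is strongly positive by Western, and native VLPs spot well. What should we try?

Try detergent on the pellet before spotting. The capsids are probably hidden inside membranes, because PLC/PRF/5 cells can release quasi-enveloped HEV even without ORF3, and pelleting leaves the envelope on. That would explain why both denatured material and bare VLPs react.

Incubate aliquots with and without 1% sodium deoxycholate for 2 hours at 37°C, or try 0.1 and 0.5% NP-40 for 30 minutes at room temperature. Then dilute at least tenfold or buffer-exchange by 50 kDa ultrafiltration, because detergent reduces nitrocellulose binding. Treat VLPs identically and include a mock pellet. Restored signal points to membrane masking.

If it stays blank, spot an SDS-heated aliquot alongside VLPs matched by Western intensity. Signal only after denaturation suggests a buried epitope, so try an antibody against the protruding domain. If the matched VLPs are also blank, load more or use a sandwich ELISA.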